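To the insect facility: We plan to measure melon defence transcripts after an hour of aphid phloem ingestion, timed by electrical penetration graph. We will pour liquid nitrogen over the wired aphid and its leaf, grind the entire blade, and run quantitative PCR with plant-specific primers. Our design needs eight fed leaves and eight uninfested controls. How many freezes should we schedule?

Your pour will strike a lightly attached object, and moving liquid readily carries such things away. That spoils an experiment if a later measurement relies on the object staying put. People locating stylet tips face this problem, since a direct stream tends to remove the aphid and its stylets. They hang the insect underneath, pour on the opposite face, and still need two or three freezes per sample.

Your aphids may well be swept off too. However, the recording will already have established the hour of feeding, and grinding the blade discards all positional information anyway. Your primers will report the same plant transcripts wherever the insect lands.

Schedule sixteen freezes, with your normal allowance for failed extractions and aphids that won't feed. Pour directly as planned, and keep the leaves frozen through grinding.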